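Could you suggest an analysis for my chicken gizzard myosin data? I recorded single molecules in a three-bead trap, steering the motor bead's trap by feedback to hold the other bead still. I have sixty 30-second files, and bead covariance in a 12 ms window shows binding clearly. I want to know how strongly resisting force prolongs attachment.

Plan on rejoining fragments before measuring anything. Under feedback, covariance can jump for a few milliseconds while myosin stays bound, even reaching the unbound level. Counting these jumps as detachments inflates slow rates proportionally most, flattening the load dependence.

1. Fit two Gaussians to each file's covariance. Find passages from the unbound mean to the bound mean and back, timing their edges at the threshold of least overlap.
2. Merge neighbors only when the gap is under 24 ms, twice your window, and motor-bead force does not return to baseline. Judge that against the mean and noise of nearby long unbound stretches.
3. Only then discard events under 24 ms.
4. Average each event's force, omitting 2 ms at each end, and subtract the relaxed baseline after final detachment.
5. Fit rate against force, allowing for the cutoff.

These jumps are known from cardiac myosin, and the gap limit is a working rule. Check on your force traces that load persists across merged gaps, and compare fits without merging and with other limits.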